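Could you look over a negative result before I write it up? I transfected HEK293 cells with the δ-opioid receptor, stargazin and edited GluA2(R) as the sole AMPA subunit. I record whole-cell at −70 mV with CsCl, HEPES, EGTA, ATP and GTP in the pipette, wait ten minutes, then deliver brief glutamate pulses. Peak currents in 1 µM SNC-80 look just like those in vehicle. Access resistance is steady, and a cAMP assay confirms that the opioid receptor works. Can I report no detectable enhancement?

Yes. Such a null can mislead when cells have calcium-permeable AMPA receptors, because dialysis removes their polyamine block and leaves a drug nothing to relieve. That calls for 100 µM pipette spermine. Your receptors contain only edited GluA2, so they have essentially no block to lose.

Keep your solution, normalise each cell to its baseline, and report the difference between drug and vehicle with a confidence interval. Restrict the conclusion to these receptors. Reports in neurons are mixed, so check any extension to slices with and without spermine, under GABA-A blockade.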